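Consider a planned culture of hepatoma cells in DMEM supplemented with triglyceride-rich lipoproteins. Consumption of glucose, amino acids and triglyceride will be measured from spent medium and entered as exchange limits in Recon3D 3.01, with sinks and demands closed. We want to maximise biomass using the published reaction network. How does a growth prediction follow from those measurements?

Begin with the measurements. For each nutrient, the amount lost from the medium, divided by cell dry mass integrated over time, gives a specific uptake rate. That rate bounds the corresponding exchange flux. Flux balance analysis then maximises biomass subject to those bounds and to Sv = 0, where S is the stoichiometric matrix and v contains the fluxes.

With sinks closed, every biomass precursor must trace back to an allowed uptake. On lipid-free medium, Recon3D 3.01 fails this requirement, because it cannot derive the generic acyl groups Rtotal, Rtotal2 and Rtotal3 from real acyl-CoAs. That is when it needs a pooling reaction and links among the three forms.

Here triglyceride is in the medium and has its own measured exchange limit. The unpatched model grows when it can take up triglyceride, which supplies those generic groups. Their balance is therefore met by a nutrient that the cells actually receive, through an uptake that is explicitly represented.

Enter the measured limits, keep sinks and demands closed, and maximise biomass with the published network as planned.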